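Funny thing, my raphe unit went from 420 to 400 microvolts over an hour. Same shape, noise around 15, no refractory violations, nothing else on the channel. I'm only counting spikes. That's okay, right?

Yes, that's fine. A 5% drop over an hour is ordinary and usually reflects slight movement of the tissue relative to the tip. At 400 microvolts against noise of 15, with the same shape, a clean refractory period and nothing else on the channel, you have a well isolated unit.

Just keep the threshold comfortably clear of both spike and noise, around 150 to 200 microvolts if that 400 is measured from baseline, and carry on counting.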